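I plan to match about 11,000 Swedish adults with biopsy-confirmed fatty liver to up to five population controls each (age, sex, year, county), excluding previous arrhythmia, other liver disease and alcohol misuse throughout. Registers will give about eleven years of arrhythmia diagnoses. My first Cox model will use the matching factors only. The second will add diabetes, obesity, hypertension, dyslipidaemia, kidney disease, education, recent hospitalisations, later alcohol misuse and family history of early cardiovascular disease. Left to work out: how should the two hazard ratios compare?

The first model compares people of the same age, sex, county and period, but leaves their metabolic differences intact. Diabetes, obesity, hypertension and kidney disease are commoner with fatty liver and also predict arrhythmia, particularly atrial fibrillation. The first hazard ratio therefore includes their effects, and adjustment should remove part of that excess.

Choosing unrelated controls also introduces differences in genes and upbringing. These could create an association, but much of their influence runs through adiposity, diabetes, blood pressure and education, which the second model addresses along with family history. To explain a remaining hazard ratio of 1.3, an unmeasured factor would need to be roughly twice as common in patients and roughly double arrhythmia risk, beyond those covariates. Shared family background alone is unlikely to be that strong, and it would affect both models without reversing their order. A sibling comparison could test it, but is not needed for this prediction.

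The biopsy and the registers also do more than assign labels. Biopsy selects people in specialist care, who receive more electrocardiograms and have their other conditions recorded more completely. Adjusting for recent hospitalisations absorbs some of this, while poorly recorded obesity leaves some confounding behind. These effects could account for part of a modest residual association, but are unlikely to make adjustment raise the estimate, because the main covariates all pull in the same direction.

Both hazard ratios should therefore exceed one, with the second smaller than the first. Rough expectations are 1.4 to 1.7 with matching factors alone and 1.2 to 1.4 after full adjustment, with a cohort this large probably keeping the latter distinguishable from one. The remainder would be an association beyond the recorded risk factors, rather than proof of causation. Nor would the reduction be purely confounding, since some metabolic disease may lie on the pathway from liver to heart.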